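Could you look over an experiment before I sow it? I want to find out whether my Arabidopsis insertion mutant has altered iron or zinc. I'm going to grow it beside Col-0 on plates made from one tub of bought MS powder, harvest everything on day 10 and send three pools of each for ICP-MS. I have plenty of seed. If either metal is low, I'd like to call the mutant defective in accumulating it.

Start by finding out whether that powder contains citrate. It is not part of standard MS, yet one commercial premix reportedly has 50 µM. Citrate lowers iron in 10-day seedlings and can bring out a mutant's zinc deficit that would not otherwise be clear at that age. Since genotypes can respond differently, using one tub does not cancel the effect.

1. Get the full formulation and look for any citrate, including ferric citrate. If there is none, keep the powder and skip to step 4.

2. If citrate is present or the supplier won't say, a workable route is to make MS yourself. In mg per litre, use NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370, KH₂PO₄ 170, H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025, CoCl₂·6H₂O 0.025, FeSO₄·7H₂O 27.8 and Na₂EDTA·2H₂O 37.3.

3. Split that batch three ways, add citrate to 0, 50 and 100 µM, and bring each to pH 5.7. Sow both genotypes on these and on the premix. Your mutant's response can't be assumed, and these plates will show it.

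4. Harvest on day 10 and again around day 13, since a deficit can emerge later even without citrate. For each genotype and medium, collect three pools of about 200 seedlings at the first harvest and 100 at the second.

5. Rinse four times in distilled water, dry for three days at 75°C, weigh and submit for ICP-MS.

6. Calculate mutant-to-Col-0 ratios, separately for concentrations and totals per plate. If you ran the series, test the genotype-by-citrate interaction at each age.

Keep the powder if the ratios agree on every medium, and look for another ingredient if only the powder stands apart. If the deficit appears only with citrate or only at the later harvest, report it as a phenotype under those conditions.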